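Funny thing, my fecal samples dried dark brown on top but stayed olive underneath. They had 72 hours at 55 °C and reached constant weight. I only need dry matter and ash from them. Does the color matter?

No, the color doesn't matter for dry matter or ash. The exposed surface darkens as pigments oxidize in the warm air, while the underside stays closer to its original olive. That's normal at 55 °C and leaves the mineral content unchanged.

Since they've reached constant weight, go ahead and grind them, typically through a 1 mm screen, with both layers mixed together. If any cake is thick, snap it first to confirm the center is dry.

Samples dried at 55 °C still hold a few percent moisture, so dry 1 to 2 g overnight at 105 °C and multiply the two dry matter fractions for the total. You can then ash that same portion at 550 °C for about five hours, which saves weighing out another.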